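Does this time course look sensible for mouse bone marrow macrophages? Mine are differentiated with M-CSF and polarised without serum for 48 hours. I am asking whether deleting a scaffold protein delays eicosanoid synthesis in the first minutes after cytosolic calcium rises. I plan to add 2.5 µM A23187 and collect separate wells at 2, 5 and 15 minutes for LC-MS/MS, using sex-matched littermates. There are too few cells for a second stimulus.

Your question concerns the first minutes after a calcium rise, and that makes A23187 the appropriate stimulus. It raises calcium directly and gives you a defined starting time.

Ionophore becomes a concern in these cells when the goal is to survey their overall COX and LOX capacity. A short exposure can understate that capacity, and 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours is then the better default. Hours of exposure to bacterial factors would not isolate the early calcium response you are measuring.

Go ahead with your design. Stimulate at 37 °C in PBS containing 1 mM calcium chloride, with a matching solvent control at each time. Stagger the additions so that collection is punctual, and transfer each supernatant straight into two volumes of ice-cold methanol containing deuterated standards. Normalise to protein and compare the genotypes' time courses.

Reports on ionophore's strength in these cells are few and mixed, so confirm that your chosen analytes are quantifiable and rise above solvent in wild-type wells. Describe the result as rapid calcium-driven synthesis.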